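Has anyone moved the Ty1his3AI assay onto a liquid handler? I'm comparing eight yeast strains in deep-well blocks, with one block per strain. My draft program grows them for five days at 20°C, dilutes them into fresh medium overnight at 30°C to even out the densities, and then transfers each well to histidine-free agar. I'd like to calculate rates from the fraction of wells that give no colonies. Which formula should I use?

The formula is m = −ln(P0), but your growth program matters more. It assumes that the His+ fraction holds steady once events have happened. In fact, apparent rates can be about sixfold lower by early stationary phase, and regrowth at 30°C reduces the fraction further with each doubling. Dilution also discards rare His+ cells. A blank well therefore need not mean that nothing transposed, and strains may be affected unequally.

I would run it this way.

1. Record growth curves in the actual blocks at 20°C, and calibrate your reader against viable counts. Choose a density that is clearly exponential for all eight strains, perhaps 10⁷ cells/mL.
2. Grow starters at 30°C, seed wells at about 5,000 cells/mL, and plate samples to establish the starting viable density. Move the blocks to 20°C.
3. Calculate g = log2(final viable density / initial viable density). Book the robot separately for each block at lag + g × doubling time. Wild type needs around two days for eleven doublings.
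4. Harvest on measured density and **delete the overnight step**. Immediately plate the entire contents of each test well on histidine-free agar. Dilute several parallel wells onto rich agar to find N, the viable cells per well.
5. Take P0 as the fraction of test wells without colonies, and calculate −ln(P0)/N. If nearly all are blank, use larger cultures rather than longer incubation. If none are blank, use smaller ones.
6. Check that doublings were similar, and report the result as an apparent rate with harvest phase and g.
7. Repeat key comparisons at a second density. In separate, larger cultures, measure frequencies before (f0) and after (f1) regrowth at 30°C. Compare w = (f1/f0)^(1/g) between strains, using regrowth doublings from colony counts, since unequal retention can imitate a mobility difference.

A fitness cost of Ty1 activity probably explains the loss, but that is unproven. Step 7 will show its size in your strains.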